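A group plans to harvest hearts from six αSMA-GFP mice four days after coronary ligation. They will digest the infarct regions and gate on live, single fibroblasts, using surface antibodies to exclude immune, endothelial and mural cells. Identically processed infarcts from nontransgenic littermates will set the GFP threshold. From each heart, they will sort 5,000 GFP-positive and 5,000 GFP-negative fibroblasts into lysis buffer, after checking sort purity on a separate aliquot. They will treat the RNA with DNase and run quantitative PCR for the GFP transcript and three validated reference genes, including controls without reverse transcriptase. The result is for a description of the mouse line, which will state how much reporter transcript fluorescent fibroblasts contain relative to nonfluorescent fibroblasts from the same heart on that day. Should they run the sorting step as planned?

GFP protein outlasts its message and takes time to mature, and four days after ligation the fibroblasts are changing quickly. Some fluorescent cells may have already turned the reporter down, while some dark cells may have just begun transcribing it. That would trouble me if the group meant to use fluorescence as a measure of current αSMA promoter activity. But they intend to report how much transcript fluorescent cells contain relative to nonfluorescent ones on that day. Any lag is part of that quantity, and sorting on fluorescence is the direct way to measure it.

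Will the two tubes hold the right cells? Infarcts are strongly autofluorescent, but the threshold comes from identically processed nontransgenic infarcts, which carry the same background. Smooth muscle cells and pericytes could contribute abundant reporter transcript, and macrophages could glow from engulfed material, but the antibodies exclude those lineages. Gating on single cells limits bright passengers attached to dark cells. A few positive cells in the negative tube could still compress a large ratio, and the purity check will show how much room there is for that.

I also wonder about digestion, since transcription and decay continue in warm enzyme. Both fractions come from the same digest, however, and are separated only afterward. They could respond somewhat differently, but I see no reason for that to rival four days of response to injury, and sorting straight into lysis buffer stops further change.

The reporter's genomic DNA is present in both populations and could make the dark cells appear to express it. DNase and the controls without reverse transcriptase address exactly that. Five thousand cells are ample for ordinary quantitative PCR, three validated reference genes protect the normalization, and six paired hearts will show the variation between animals. Even undetectable transcript in the dark cells would give a useful lower bound on the ratio.

I am confident that this design measures what the description will state. They should run the sort as planned.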